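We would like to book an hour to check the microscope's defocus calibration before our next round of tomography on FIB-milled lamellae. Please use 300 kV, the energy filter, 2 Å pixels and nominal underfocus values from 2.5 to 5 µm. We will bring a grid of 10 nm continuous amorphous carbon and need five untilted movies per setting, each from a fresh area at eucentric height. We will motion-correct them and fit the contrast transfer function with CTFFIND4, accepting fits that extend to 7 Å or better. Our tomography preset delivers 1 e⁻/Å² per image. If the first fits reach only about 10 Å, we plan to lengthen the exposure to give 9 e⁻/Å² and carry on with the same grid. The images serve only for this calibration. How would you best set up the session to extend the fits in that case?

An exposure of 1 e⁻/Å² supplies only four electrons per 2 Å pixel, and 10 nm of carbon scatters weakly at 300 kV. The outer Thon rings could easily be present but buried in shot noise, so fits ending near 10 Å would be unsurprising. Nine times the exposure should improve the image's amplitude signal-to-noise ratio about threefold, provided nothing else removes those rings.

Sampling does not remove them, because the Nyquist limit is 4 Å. The spectrum must also separate neighbouring rings, whose spacing is 1/(2λΔf k) at defocus Δf and spatial frequency k. With a wavelength of 0.0197 Å and the largest underfocus of 50,000 Å, that is about 0.0036 reciprocal ångströms at 7 Å. A 512-pixel spectrum has steps of about 0.001, giving between three and four samples per ring, which is sufficient.

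Could the specimen itself wash the rings out? A thick or tilted sample spans a range of defocus values, which extra electrons would not narrow. This film is untilted and only 10 nm thick, so that range is negligible. Carbon readily tolerates 9 e⁻/Å², the images have no other use, and motion correction will handle the additional drift. Exposure time does not alter the optics, so the calibration will still apply at the tomography dose.

Shot noise remains the likely limit, and the proposed fallback addresses it. If the first fits stop near 10 Å, the session should continue on the same grid, with the illumination unchanged and the exposure lengthened to give 9 e⁻/Å².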